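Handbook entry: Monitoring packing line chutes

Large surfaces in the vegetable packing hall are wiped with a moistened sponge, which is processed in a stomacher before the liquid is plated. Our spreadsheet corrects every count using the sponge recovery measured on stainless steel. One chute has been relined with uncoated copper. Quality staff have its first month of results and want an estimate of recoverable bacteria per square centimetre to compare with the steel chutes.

A figure taken straight from the spreadsheet could make the copper chute look orders of magnitude cleaner than direct sampling would. Sponges behave much like swabs, and contact films can give 100–1,000 times their count on copper while differing little on steel. Stomaching and wiping probably finish off injured cells that would have revived on gel.

1. Remove the steel correction from copper entries, because it does not allow for this loss.
2. Take films and sponges from separate, equal patches on both chute types, since sampling alters a patch. Match timing, medium and incubation.
3. Plate all the sponge liquid, filtering if necessary, because blanks are likely. Record zeros as below detection and the resulting gaps as minimums.
4. Compute G = mean log10(film count) − mean log10(sponge count) for each metal. G(copper) − G(steel) isolates the additional loss on copper.
5. Convert counts only with this lining's own G. The evidence comes from limited laboratory work, and spores or fresh deposits may narrow the gap.
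6. Compare chutes within one sampling method, because mixing methods distorts copper's apparent benefit.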